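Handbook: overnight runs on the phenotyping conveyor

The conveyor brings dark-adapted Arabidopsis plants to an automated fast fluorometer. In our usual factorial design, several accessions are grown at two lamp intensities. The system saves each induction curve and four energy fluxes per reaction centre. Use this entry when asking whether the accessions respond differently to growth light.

The signal rises as the flash closes photosystem II centres. Where closed centres feed excitation to open neighbours, the rise starts slowly, and software that assumes independence underestimates the fluxes. Unequal connectivity can thus mimic or reverse an accession's light response.

1. Export fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm). Base the standard fluxes on F50, because the constants require that origin.
2. Compute W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) to compare the actual rise with an unconnected one.
3. Compute VJ = (FJ−F50)/(Fm−F50) and C = (WE−W)/[VJ×W×(1−WE)] to express the gap as curvature.
4. Review curves with negative or extreme C, because small early errors strongly affect it.
5. Multiply each curve's fluxes by its own 1 + C. A run-wide factor would leave the bias between groups intact.
6. Fit the factorial model to original fluxes, corrected fluxes and connectivity, p = C/(C+VJ). Report all three so readers can see which effects depend on the correction.
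7. Check disagreements against chlorophyll and CO₂ gain per absorbed photon, because the correction has had little validation.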